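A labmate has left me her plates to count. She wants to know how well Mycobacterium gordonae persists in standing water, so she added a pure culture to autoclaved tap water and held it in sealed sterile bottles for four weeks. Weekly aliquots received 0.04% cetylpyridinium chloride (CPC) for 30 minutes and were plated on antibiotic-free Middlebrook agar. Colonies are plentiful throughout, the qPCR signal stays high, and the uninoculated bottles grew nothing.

High counts from stagnant building water can mislead because abundant competitors survive CPC and fill the plates. With that kind of water, I would check heterotrophic counts and correct for the identified mycobacterial share, even if qPCR agreed.

Here the water was sterilized and received one organism, and the blanks are clean. There is no competing population to correct for. I will count the colonies as M. gordonae, divide by the original volume plated, allowing for dilution, and plot CFU/L recovered after CPC against time.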